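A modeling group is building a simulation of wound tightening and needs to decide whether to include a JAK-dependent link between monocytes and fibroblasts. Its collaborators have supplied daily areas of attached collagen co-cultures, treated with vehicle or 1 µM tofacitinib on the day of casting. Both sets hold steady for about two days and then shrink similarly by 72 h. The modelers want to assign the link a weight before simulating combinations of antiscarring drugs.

Contraction is C = 100 × (uncontracted area − final area) / uncontracted area. It reflects days of changing signals, so inhibition depends on addition time t: I(t) = 1 − C(t)/C(vehicle). These data supply only I(0), which can be near zero while I(24 h) is large. A zero weight therefore does not follow.

Keep additional gels drug-free for 24 h, add tofacitinib to their existing medium before shrinkage starts, and calculate I(24 h) per donor. Because the window is poorly mapped, test neighboring times and confirm phospho-STAT3 suppression before deleting the link.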